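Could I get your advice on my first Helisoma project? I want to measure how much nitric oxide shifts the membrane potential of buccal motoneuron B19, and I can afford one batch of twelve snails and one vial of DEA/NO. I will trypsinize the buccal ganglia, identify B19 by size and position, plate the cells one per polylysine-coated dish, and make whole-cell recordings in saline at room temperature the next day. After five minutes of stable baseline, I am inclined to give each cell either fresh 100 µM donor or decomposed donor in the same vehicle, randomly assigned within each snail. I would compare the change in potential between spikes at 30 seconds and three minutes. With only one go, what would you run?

Your comparison depends on whether anything besides nitric oxide could move the potential in the fresh-donor cells alone. Whole-cell dialysis, electrode drift and the disturbance of adding solution can each produce a few millivolts, but they should affect both groups alike at matched times. Diethylamine, nitrite and the alkaline stock vehicle could also act on the cell, and your decomposed donor carries those too. Randomizing within each snail keeps differences between animals and their trypsin treatment from posing as a drug effect.

A misleading null is the other risk. Dialysis could weaken cyclic GMP signaling, so your estimate will apply to whole-cell conditions. However, I doubt that five minutes of baseline would abolish the response, and learning perforated patch on your only batch would probably cost more cells than it rescued. Donor exhaustion is unlikely, since DEA/NO has a half-life of roughly a quarter of an hour at room temperature and neutral pH. It should still be releasing at three minutes, and your two readings should help distinguish an early transient from a sustained shift.

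Changes in firing can alter the potential between spikes, but that would be part of the cell's response, and the same traces will show it. Signals from neighboring neurons are excluded by plating cells singly. An occasional misidentified cell would add scatter without favoring either treatment. With two B19 neurons per snail, you have at most twelve pairs and will probably finish with fewer, so a dose series or blocker group would thin out the comparison you most need.

I would run it as you have described, with one exposure per cell and one cell from each snail in each group wherever both survive. Report the fresh-minus-decomposed difference at each time, with its confidence interval, as the effect of nitric oxide released from 100 µM donor.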